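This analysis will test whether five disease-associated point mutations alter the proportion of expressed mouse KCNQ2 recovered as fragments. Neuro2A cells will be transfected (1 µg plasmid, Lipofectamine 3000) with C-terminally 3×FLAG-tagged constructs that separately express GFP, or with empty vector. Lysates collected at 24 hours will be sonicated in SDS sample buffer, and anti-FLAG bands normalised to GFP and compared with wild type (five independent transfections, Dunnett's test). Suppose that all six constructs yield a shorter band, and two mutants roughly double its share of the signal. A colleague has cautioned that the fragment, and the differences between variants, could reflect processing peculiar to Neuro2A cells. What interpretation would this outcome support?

I picture a KCNQ2 molecule being made, folded and sorted over 24 hours, exposed throughout to the cell's proteases. At harvest, could stress or rupture cause fresh cleavage? A long wait in mild detergent might, but SDS sample buffer rapidly unfolds most proteases. Cleavage would have to be both fast and selective for two mutants to create this result, which seems unlikely with prompt lysis.

I also wonder whether those mutants are simply expressed differently. The fragment's share is a ratio within one lane, so loading and GFP normalisation cancel. Expression would have to differ enough to alter processing itself, which I have no reason to assume, and total FLAG relative to GFP would reveal it.

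As for Neuro2A, every variant meets the same proteases, so the host alone cannot explain the differences between them. Mature neurons with KCNQ3 partners might process the channel differently, but that limits extrapolation without undermining the comparison.

Given a clean empty-vector lane, I would conclude that KCNQ2 yields a fragment retaining its C-terminus, and that two mutations roughly double its steady-state share in Neuro2A cells. Whether that reflects more cleavage or altered stability of either form, and whether it occurs in neurons or contributes to disease, remains open.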